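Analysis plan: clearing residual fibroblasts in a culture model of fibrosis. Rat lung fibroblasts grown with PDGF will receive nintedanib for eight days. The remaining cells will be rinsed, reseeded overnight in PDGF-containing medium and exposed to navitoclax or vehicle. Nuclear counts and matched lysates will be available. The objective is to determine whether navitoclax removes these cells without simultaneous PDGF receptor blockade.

Interpretation will depend on measured receptor activity, because inhibition can outlast rinsing. Routine vehicle normalisation could then compare an unintended combination against an inhibited control. This is a precaution, as we have no direct evidence of carryover in these fibroblasts.

Phosphorylated and total PDGF receptor will be blotted at dosing, at readout and on washout days 0, 1, 3, 7 and 15, under matched PDGF exposure. With r denoting their ratio, recovery equals (r_rinsed − r_maintained)/(r_untreated − r_maintained). ERK and AKT will not qualify as evidence, since other receptors activate them.

We will compare untreated, drug-maintained, newly rinsed and earliest-recovered cultures, giving both vehicle-normalised counts and change from time zero. The primary contrast will be navitoclax with versus without nintedanib in the recovered cultures. Nintedanib tolerance will be retested then, since waiting may reverse the surviving cells' state.

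Killing by navitoclax alone, with receptor activity verified, will support independence from blockade. Joint loss of tolerance and sensitivity will be classed as inconclusive. Results lacking verified recovery will be reported by time since washout, with residual inhibition noted as possible.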